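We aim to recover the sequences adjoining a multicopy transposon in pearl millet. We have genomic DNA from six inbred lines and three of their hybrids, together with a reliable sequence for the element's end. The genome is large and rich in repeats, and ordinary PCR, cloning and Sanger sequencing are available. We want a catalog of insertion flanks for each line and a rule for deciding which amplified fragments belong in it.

We will restrict the degenerate walking primer to two permissive cycles, placed after linear amplification from the element. Junctions then need one inefficient walker priming event, while background needs two. Counting genomic walker sites would suggest that ligation or nesting is essential, but it overlooks how rarely both events occur.

1. We will design an outward-facing primer with 26–32 element-matching bases, melting near 65°C or above, and a 5' tail of about 19 bases.
2. At least four walkers will be screened separately. Each will contain that tail, ten degenerate bases and a 3' six-base palindrome, preferably GC-rich.
3. Reactions will contain 30–40 ng DNA, 0.2 µM element primer and 0.3–0.5 µM walker. We will use Taq, since proofreading may erode the anchor.
4. Round one will comprise 20 cycles annealing and extending at 72°C, then two annealing at 60°C. Every template will also be run with each primer alone.
5. All reactions will be diluted 25-fold into 0.4 µM tail primer for 26 two-step cycles, annealing and extending at 72°C.
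6. Where only the primer pair gives discrete bands, we will treat them as junctions. Faint control smears will be tolerated.
7. Bands or heavy smears from the walker alone will trigger a repeat with one permissive cycle, with nesting held back for persistent background. Bands from the element primer alone will be investigated as inverted copies or mispriming. If known targets drop out, we will lower the linear-phase annealing temperature.
8. Products will be cloned before sequencing because their ends share a tail. Catalog entries must show element sequence running beyond the primer into the flank, and hybrids should show their parents' bands.

These checks are needed because the mechanism is inferred and experience is limited to one maize transposon family in one laboratory. The catalog will be reported as potentially incomplete.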